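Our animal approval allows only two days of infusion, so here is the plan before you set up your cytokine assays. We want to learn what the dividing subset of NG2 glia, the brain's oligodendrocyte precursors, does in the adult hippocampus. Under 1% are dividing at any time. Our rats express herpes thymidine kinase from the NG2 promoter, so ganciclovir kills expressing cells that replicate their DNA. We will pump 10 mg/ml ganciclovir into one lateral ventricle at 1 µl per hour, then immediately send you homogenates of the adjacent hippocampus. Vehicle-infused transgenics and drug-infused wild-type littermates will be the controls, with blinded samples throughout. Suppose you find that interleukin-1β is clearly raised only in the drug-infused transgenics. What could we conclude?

The controls deal well with the drug and the surgery. At 10 µg per hour, the rats receive 480 µg of ganciclovir, and any inflammation from that dose, its alkalinity or the cannula should also appear in the wild-type littermates. Vehicle-infused transgenics cover the transgene alone. A rise confined to treated transgenics therefore points to thymidine kinase activating the drug.

But which cells would die? The figure of under 1% describes undisturbed tissue at one moment. NG2 glia maintain their spacing, and when one disappears, its neighbors grow into the gap and divide. Here those neighbors carry the same kinase, and the pump is still running. They would enter S phase, incorporate ganciclovir and die, prompting further neighbors to divide. Cannula injury would recruit still more. So the treatment risks consuming the resting population that it is meant to spare, although laboratories report mixed results on such depletion.

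I wonder whether two days is too short for that. Entering the cycle and dying both take time, which limits the number of rounds. However, NG2 glia react to local damage within hours and can begin dividing within a day or two, and drug levels will be high beside the ventricle. I cannot predict the depletion, but I cannot assume it stays near 1%, and homogenates will not reveal it.

Pericytes also express NG2, though few divide in healthy adult brain, so they concern me less away from the cannula track. Dying cells matter more, because microglia responding to them can make interleukin-1β whatever those cells normally did, and immediate harvest would catch that response.

I would conclude that ganciclovir activation in NG2-expressing cells raises hippocampal interleukin-1β, but not that the dividing subset normally restrains inflammation. I am confident of that limit, and consider wider depletion a substantial risk. Before homogenizing everything, reserve fixed hippocampus from each group for counting PDGFRα-positive cells alongside a proliferation marker. Even with numbers preserved, a reaction to cell death would remain a possible explanation.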